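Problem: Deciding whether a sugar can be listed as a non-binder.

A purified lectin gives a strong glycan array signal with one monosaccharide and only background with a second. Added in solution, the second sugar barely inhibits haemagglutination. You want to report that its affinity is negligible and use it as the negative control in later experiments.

These results arise either when a sugar binds poorly or when it occupies a separate pocket that buries its anomeric hydroxyl. The array linker blocks entry to that pocket, and filling it displaces nothing from the agglutinating sites. The sugar could therefore bind as tightly as the main ligand.

Titrate each free sugar into the lectin by isothermal titration calorimetry, subtract sugar-into-buffer heats, and compare dissociation constants. Repeat flat titrations at another temperature. Until then, report the free sugar's affinity as undetermined and do not assume it is an inert control.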